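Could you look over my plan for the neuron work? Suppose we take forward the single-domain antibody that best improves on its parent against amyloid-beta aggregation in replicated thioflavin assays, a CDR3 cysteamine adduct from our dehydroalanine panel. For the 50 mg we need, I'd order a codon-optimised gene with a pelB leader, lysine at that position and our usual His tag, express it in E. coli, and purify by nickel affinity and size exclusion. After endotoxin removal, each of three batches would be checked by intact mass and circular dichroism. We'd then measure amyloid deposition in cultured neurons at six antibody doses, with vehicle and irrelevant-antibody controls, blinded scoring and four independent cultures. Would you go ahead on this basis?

The molecule you would make is different from the one that won your screen. Cysteamine addition to dehydroalanine gives thialysine, so lysine is the natural genetic substitute. Replacing the sulfur with a methylene slightly changes the side chain's geometry and raises its pKa, but both amines are mostly protonated at neutral pH, so I doubt that alone would remove the benefit.

Stereochemistry is the larger risk. Dehydroalanine has a planar alpha carbon, and thiol addition usually produces a mixture of L and D residues, in a ratio influenced by the surrounding protein. Your hit is therefore probably two antibodies with differently shaped CDR3 loops, whereas E. coli will install only L-lysine. If the D form supplies the improvement, you could make 50 mg of something no better than the parent. I can't tell which form is responsible, and neither could your batch checks: the mass would match the design, and circular dichroism would mainly report the framework fold.

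The rest looks sound. Periplasmic export suits the antibody's disulfide, size exclusion removes aggregates that could disturb deposition, and endotoxin removal, blinding and the irrelevant antibody cover the main culture artefacts. None of these, however, would tell you whether a negative result meant failure in neurons or activity lost in the substitution.

I would hold the scale-up until you have made a small batch of the lysine variant and run a thioflavin dose series beside the parent and the original adduct, using one amyloid-beta preparation. If it retains the adduct's advantage, proceed as written. If it doesn't, make the neuron material by the dehydroalanine route, under the conditions that produced the hit.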